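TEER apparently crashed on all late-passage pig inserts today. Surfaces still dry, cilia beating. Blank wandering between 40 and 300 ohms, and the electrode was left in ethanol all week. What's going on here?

It's almost certainly the electrode. A blank should hold within about 10 ohms, and cultures that had really lost their barrier would be wet on top. Prolonged ethanol soaking can damage the silver/silver chloride tips and cause this sort of drift. Discard today's readings and feed the cells as usual.

1. Check the meter with its test resistor, usually 1,000 ohms. If that wanders too, look at the battery and socket, and unplug the charger while measuring.
2. Rinse the electrode in distilled water and soak the tips overnight in 0.1 to 0.15 M KCl or PBS, following the manual's equilibration instructions.
3. Read a blank several times in fresh medium, with both tips submerged and held in the same position.
4. If it still drifts, clean it as the manual directs. Many chopstick models allow a few minutes in dilute bleach to rechloride the tips, followed by thorough rinsing.
5. If that fails, borrow an electrode. A steady blank with that one means yours needs replacing.

Once the blank is stable, add apical medium, allow 15 to 20 minutes to equilibrate and remeasure at your usual temperature. In future, limit ethanol to about ten minutes, then rinse and store the electrode dry.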